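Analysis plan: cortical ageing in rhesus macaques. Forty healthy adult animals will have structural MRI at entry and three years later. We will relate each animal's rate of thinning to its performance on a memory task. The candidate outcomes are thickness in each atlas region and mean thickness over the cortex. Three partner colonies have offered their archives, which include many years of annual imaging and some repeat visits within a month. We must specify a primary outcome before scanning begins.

Choose the outcome by estimating true slope variance and error variance for every candidate, giving the cortical mean no automatic preference. Averaging cancels some noise, but it also cancels real regional differences in how animals change. In healthy adult humans these losses roughly balance, leaving the mean near or slightly above a typical region. That position is uncertain in macaques, so we will calculate it.

All images will be processed longitudinally. Slope variance, S, will come from animals with at least four scans spanning over four years. We will remove nonlinear age, sex and scanner effects, then take the variance of individual slopes in percent per year. Error variance, E, will be half the variance of percentage differences between visits days to weeks apart.

Reliability is S/(S + E/T), where T sums the squared deviations of scan times from their mean and equals 4.5 here. This assumes linear change and independent errors across visits.

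Because rankings can shift substantially between datasets, we will repeat the calculation with each colony supplying S and E in turn. If all relevant candidates have low reliability, we will postpone the final scan.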